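Nanopore sequencing of a positive blood culture is meant to identify the microbes and their resistance genes. Removing human cells first promises more useful data, but can yield impure DNA that rapidly disables the pores, probably through contaminant carryover. A step intended to supply more target can backfire if it also supplies something that harms the detector.

**Exercise**

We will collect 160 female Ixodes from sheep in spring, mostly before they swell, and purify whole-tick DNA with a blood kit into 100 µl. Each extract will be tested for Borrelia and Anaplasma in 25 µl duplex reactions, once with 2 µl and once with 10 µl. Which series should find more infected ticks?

**Solution**

The larger volume supplies five times the target and five times the impurities, with amplification at risk in place of pores. It may catch very light infections yet find fewer overall.

Host-collected ticks can inhibit qPCR even when flat. Where they do, expect some 10 µl reactions to lose a target completely and the others to look normal. Results differ among laboratories, so settle it locally. Spike both targets into 40–50 negative extracts across feeding stages, testing 2, 5 and 10 µl with a spike-only control. Count failures for each target, and adopt 2 µl in duplicate provided that it produces none.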